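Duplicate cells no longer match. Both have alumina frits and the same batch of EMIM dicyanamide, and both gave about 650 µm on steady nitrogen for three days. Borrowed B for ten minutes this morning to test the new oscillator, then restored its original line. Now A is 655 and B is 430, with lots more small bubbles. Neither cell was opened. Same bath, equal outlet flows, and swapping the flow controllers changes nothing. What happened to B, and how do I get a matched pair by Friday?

Most likely B's frit has carryover from the oscillation. The reverse pulses probably drew liquid into the pores, wetting and narrowing them, so it keeps making smaller bubbles on steady flow. This may fade in about half an hour or last until the frit is dried, so a stable reading doesn't prove recovery.

Compare size histograms, inlet pressures and bubbling patterns at equal flow, using B's earlier readings if you have them.

- A blend of the old sizes and new small ones, perhaps from more active sites, supports this explanation.
- Longer-lasting foam in B suggests oil or another surfactant carried in from the oscillator, which is less likely. Confirm by comparing surface tensions, then clean B and its line and refill both cells.

If B isn't back after another hour of steady nitrogen, drain both cells today. Wash, vacuum dry and rewet both frits together, allowing a day, and restart with the same slow ramp. Check that both means return to about 650 µm and the histograms match, then run overnight to see whether they stay matched.

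I wouldn't give A the same ten minutes. The pair might match for a while, but both could drift and you would lose your untouched baseline.

In future oscillator comparisons, tune with the cell isolated and record every steady baseline first. Treat steady flow afterwards as a separate condition, since using it as the baseline understates the oscillator's effect.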